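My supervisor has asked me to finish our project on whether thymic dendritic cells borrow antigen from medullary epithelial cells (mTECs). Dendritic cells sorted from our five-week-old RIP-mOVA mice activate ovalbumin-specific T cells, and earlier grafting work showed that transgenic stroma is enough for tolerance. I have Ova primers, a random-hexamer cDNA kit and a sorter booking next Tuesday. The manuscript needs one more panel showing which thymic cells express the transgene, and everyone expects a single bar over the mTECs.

I shouldn't count on that single bar. It is the RIP-OVAhi pattern. In RIP-mOVA, ordinary qPCR picks up Ova across several presenting subsets, dendritic cells included. The shared promoter and our grafts don't tell me where the RNA is.

My biggest decision is to avoid putting all the RNA into the kit. Hexamers would copy any antisense transcript too, giving the same product as real message. DNase, a clean sort and empty no-RT wells wouldn't reveal that.

Here is my plan.

1. I'll sort mature and immature mTECs, cortical epithelium, B cells, macrophages and each dendritic subset, keeping plasmacytoid cells separate. Matching nontransgenic cells will be my negatives, since no transgenic subset is a safe one.
2. I'll run ordinary qPCR on one aliquot for Ova and Epcam, normalize to a reference gene, and express both against mature mTECs as 2^(−ΔΔCt). A large excess of Ova over Epcam would argue against carryover.
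3. I'll divide the reserved RNA among three reverse transcriptions. One gets the reverse primer to copy sense RNA, one gets the forward primer to copy antisense RNA, and one gets enzyme without primer. Substantial self-priming in that last tube means switching to tagged primers.
4. I'll use standard curves to estimate sense copies (S) and antisense copies (A) above background, and tabulate S and S/(S+A) for every population.
5. I'll check sections by in situ hybridization for sense Ova with epithelial and dendritic markers.

The antisense explanation is only plausible, and I need to validate this assay myself. Our dendritic cells might really express Ova.

I'll write "transfer" only for a subset that lacks sense transcript yet stimulates T cells after sorting without added peptide. If it contains sense RNA, or I can't resolve the strand, its antigen could be made or acquired. RIP-OVAhi would then offer a cleaner test once I've verified its restriction, though I would be studying secreted antigen instead of the membrane-bound form.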